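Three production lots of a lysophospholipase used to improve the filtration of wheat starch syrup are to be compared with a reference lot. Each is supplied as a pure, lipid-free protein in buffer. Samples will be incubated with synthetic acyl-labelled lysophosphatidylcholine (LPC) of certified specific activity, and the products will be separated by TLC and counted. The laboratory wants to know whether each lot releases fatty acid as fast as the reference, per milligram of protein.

The standard assay at saturating substrate will be used, with amounts calculated directly from the certified specific activity.

Substrate loading needs more restraint when the question is how a membrane preparation divides LPC between hydrolysis and transacylation. Membranes bring their own LPC, which dilutes the tracer, and greatly exceeding that pool can change the main product. They can also convert labelled phosphatidylcholine into diacylglycerol. These lots are pure and lipid-free, so they contribute neither an LPC pool nor accompanying membrane enzymes. The substrate in each tube is exactly what was added.

The work will proceed as follows.

1. The reference lot will be assayed over a range of LPC concentrations, and one concentration on the plateau will be adopted for all lots.
2. Enzyme dilution and sampling times will be chosen so that release is linear with time and protein, with under about 10% of the substrate consumed.
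3. Every lot will be run in triplicate on three days, alongside the reference and enzyme-free blanks. Buffer, temperature and substrate batch will be held constant.
4. Reactions will be stopped by extraction into acidified solvent. Free fatty acid and remaining LPC will be located with standards and counted, with routine checks of quenching and recovery.
5. Fatty acid released, in nmol, will equal its blank-corrected disintegrations per minute divided by the certified value in disintegrations per minute per nmol. The slope against time, divided by milligrams of protein, will give the activity.
6. Each activity will be expressed as a ratio to the reference measured on the same day, and the mean ratio will be reported with a confidence interval based on the daily values.

A lot will pass if that interval lies within the acceptance limits set before testing. The report will state the substrate concentration, pH and temperature, since the activities apply to those conditions.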